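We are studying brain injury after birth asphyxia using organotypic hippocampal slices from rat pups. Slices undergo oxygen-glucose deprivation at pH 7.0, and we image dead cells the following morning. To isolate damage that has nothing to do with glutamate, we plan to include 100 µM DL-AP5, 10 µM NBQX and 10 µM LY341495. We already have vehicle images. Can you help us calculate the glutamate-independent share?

Dividing death in blockers by death in vehicle will not give that share. At pH 7.0, glutamate directly strengthens currents through the proton-gated channel ASIC1a, and your antagonists leave that action intact. Such cocktails can also push extracellular glutamate severalfold higher during deprivation, so some remaining damage could be caused by the treatment.

Begin by switching to 50 µM D-AP5. The racemate contains L-AP5, another ASIC1a potentiator, and you cannot assume your dose is too low to matter.

Next, divide slices from each pup among vehicle, the revised cocktail, 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, and cocktail plus psalmotoxin-1. Bring the gassed, drug-containing media within 0.02 pH units of each other, and sample them for glutamate immediately after deprivation.

Subtract death with the combination from death with cocktail alone to estimate the ASIC-dependent remainder. Compare the combination with psalmotoxin-1 alone to reveal protection by receptor blockade. Report these contrasts separately, since interacting pathways do not divide into additive shares.

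Support for this mechanism is still thin, so confirm that the inhibitor suppresses acid-evoked currents in your rat slices.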